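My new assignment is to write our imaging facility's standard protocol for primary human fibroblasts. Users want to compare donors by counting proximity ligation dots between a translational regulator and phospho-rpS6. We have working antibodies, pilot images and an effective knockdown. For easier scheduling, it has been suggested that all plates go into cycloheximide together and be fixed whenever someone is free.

I cannot leave that waiting time open. Cycloheximide can preserve or disrupt this signal depending on the regimen, because arrested ribosomes need not keep their regulators. Uneven exposure might then pass for donor variation. Switching to irreversible emetine would offer no assurance, as it can also cost signal.

I will stagger plates so that each gets 100 µg/ml for 15 minutes at 37 °C and goes directly into fixative. Validation will include vehicle, plus two conditions meant to disrupt the association: puromycin, and 200 µg/ml cycloheximide for an hour.

My approval needs two things. With knockdown dots per cell as background, (treated − background)/(vehicle − background) must be roughly one. Phosphorylated eIF2α, the marker of initiation arrest, must also stay at baseline relative to total eIF2α. If either fails, I will scale back the drug or simply fix untreated cells.

I will also blot the regulator and both phosphorylated and total rpS6, then check on gradients that puromycin releases the regulator from polysome fractions. A recipe based on one HeLa protein needs this validation in fibroblasts.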